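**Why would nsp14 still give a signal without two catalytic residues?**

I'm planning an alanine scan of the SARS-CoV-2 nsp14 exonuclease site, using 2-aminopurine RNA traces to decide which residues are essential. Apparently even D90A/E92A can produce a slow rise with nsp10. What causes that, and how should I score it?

**Best answer:** When both subunits are required, residual catalysis is likeliest, but wild-type carryover would mimic it. The rise does occur in at least one preparation. Other groups' FRET and gel assays detect no activity, and the disagreement remains unexplained.

Test your separately purified proteins singly and paired, at matched concentrations, reading well past the wild-type plateau. A comparable rise from one protein suggests RNase and calls for repurification. Score every variant against a no-enzyme blank, and credit a slow, nsp10-dependent rise to the variant only after reproducing it with fresh protein from equipment never shared with wild type.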